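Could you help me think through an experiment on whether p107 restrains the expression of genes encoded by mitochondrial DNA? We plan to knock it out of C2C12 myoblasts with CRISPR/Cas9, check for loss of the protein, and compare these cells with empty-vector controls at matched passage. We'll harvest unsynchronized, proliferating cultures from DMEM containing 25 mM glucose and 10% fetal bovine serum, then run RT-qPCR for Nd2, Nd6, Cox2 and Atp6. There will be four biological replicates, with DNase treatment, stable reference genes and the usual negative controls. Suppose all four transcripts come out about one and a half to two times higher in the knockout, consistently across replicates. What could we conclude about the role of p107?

I'll follow the RNA from its template. More mitochondrial DNA, faster transcription or slower decay could each raise its level. A 1.5-fold rise in copy number is quite plausible, but that would explain how expression rose without undoing the finding.

At harvest, I pool all cell cycle phases, and losing p107 could shift the mix. Yet even if one phase held twice as much transcript, moving a fifth of the cells into it would add only roughly 15–20%. That falls well short in two proliferating cultures.

After lysis, these intronless transcripts could be confused with leftover mitochondrial DNA, but DNase and clean no-RT controls cover that. Extraction and reverse transcription will leave some RNA behind, especially poorly polyadenylated Nd6 if priming is with oligo(dT), but those losses should match between genotypes.

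I would conclude that the result supports p107 restraining steady-state expression of these mitochondrial genes in proliferating myoblasts in this medium. It would not show that p107 acts inside mitochondria or directly on transcription. Next I would measure mitochondrial DNA relative to nuclear DNA to narrow the mechanism, and re-express p107 to confirm that the effect reverses.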